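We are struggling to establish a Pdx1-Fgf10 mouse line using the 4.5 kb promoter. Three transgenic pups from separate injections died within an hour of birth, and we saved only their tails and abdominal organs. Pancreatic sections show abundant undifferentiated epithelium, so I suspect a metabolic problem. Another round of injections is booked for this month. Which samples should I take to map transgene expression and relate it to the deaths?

Death within an hour of birth, with FGF10 as the cargo, points toward the lungs. FGF10 controls lung branching, and the early lung briefly expresses a little PDX1. The transgene seems to preserve that population, turning a passing signal into a lasting source. Roughly half of founders can be expected to have severe lung malformation, which an abdominal dissection would never reveal.

Collect the next founders at E18.5, along with nontransgenic littermates as negatives. Keep pancreas, stomach, duodenum and the entire lung from each. Record lobe size and terminal branch spacing, then process every lobe under its own label, because the abnormality can be confined to one. Test each by transgene-specific RT-PCR and by in situ hybridization at several depths. A few secreting cells can distort a large region. Even a normal-looking transgenic lobe may have been exposed earlier.

Finally, co-stain for FGF10 and PDX1. PDX1 persisting in affected lobes, while absent from littermate lung, would support progenitor maintenance. That mechanism remains an inference, and repressor elements missing from your fragment could contribute.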